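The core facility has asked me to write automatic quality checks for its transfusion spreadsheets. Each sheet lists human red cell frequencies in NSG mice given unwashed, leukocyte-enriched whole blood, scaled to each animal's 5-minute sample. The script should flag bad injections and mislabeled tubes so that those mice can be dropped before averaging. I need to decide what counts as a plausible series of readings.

Rejecting anything over 100% would discard good mice. By 5 minutes, part of the human dose has already been sequestered, so everything is scaled to a low reading. With this blood, an increase over the following 2–4 hours is expected, seemingly as cells come back. My script will accept that increase, leave values uncapped, and require no early dip. Its size is too poorly established for a cutoff. I will ask for fluorescent mouse red cells in future doses and flag samples where that tracer jumps, keeping those where only human cells rise.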